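Co-immunoprecipitation from mixed cells is meant to reveal whether a membrane protein grips a partner on a neighbouring cell. I read that giving each population just one protein can produce a false negative, because the bait may need that partner in its own cell too. Separating components for tidiness can remove a condition for their working.

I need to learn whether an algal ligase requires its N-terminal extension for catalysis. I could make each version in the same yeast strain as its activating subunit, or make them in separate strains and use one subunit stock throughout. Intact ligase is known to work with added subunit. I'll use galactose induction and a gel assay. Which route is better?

My ligase-only strain would correspond to the bait-only cells, and might make the extension look indispensable. The mechanism needn't match, since my concern is protection during folding.

A shortened enzyme can bind its partner without becoming active, yet function if expressed alongside it, probably through chaperoning. I can only suspect that for this ligase, but the intact protein's behaviour won't settle it. I'll co-express both versions with the subunit, purify through C-terminal ligase tags, gel filter and assay equal amounts with saturating subunit. Small separate preparations will provide the comparison. If only the co-expressed truncation works, the extension is unnecessary for catalysis and probably assists assembly.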